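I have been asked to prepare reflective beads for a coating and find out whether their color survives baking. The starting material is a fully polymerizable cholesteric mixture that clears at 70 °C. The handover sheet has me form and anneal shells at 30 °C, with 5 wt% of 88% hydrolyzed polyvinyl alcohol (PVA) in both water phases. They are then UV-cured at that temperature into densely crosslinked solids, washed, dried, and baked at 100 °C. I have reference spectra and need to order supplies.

The bake is hotter than the listed clearing point, so I should think through the order of operations. Partially hydrolyzed PVA becomes a liability when a fluid shell suspended in water turns isotropic and then cools back into the cholesteric phase. Such a shell can rupture in seconds, and for that route I would buy a grade with at least 98% hydrolysis.

Here, though, curing comes first. The 70 °C figure belongs to the unreacted mixture, and my shells stay 40 K below it for as long as they are fluid. By the time they enter the oven, a solid network holds their structure, and there is no liquid interface for PVA to protect. I have no reason to change stabilizers.

I will order the 88% grade, whose greater surface activity is useful during production, and follow the sheet as written. I will anneal until the reflection is uniform, then cure, wash and dry the beads. Comparing their spectra before and after baking will answer the color question.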